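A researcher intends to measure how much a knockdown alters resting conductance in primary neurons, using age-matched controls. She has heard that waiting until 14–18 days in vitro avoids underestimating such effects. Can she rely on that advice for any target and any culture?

At age t, the measured effect is D(t) = control(t) − knockdown(t). Matching ages removes shared drift, but leaves D free to change with t. For DPP6 in mouse cerebellar granule neurons, D is much smaller at days 8–10 than at two weeks, so early recording understates it. Days 14–18 serve well there, without being a proven optimum, and other systems could differ.

She should therefore record about ten cells per group in each window, using sister cultures. If D and the controls both stay similar, she can record early. Otherwise, she should try days 14–18 first.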